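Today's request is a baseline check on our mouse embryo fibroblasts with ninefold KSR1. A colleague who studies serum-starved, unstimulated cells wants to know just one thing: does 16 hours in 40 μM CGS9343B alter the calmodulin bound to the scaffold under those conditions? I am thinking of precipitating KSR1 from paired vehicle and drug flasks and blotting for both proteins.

Would a simple pair miss anything they need? It would if they cared about EGF responses, because this drug prevents the complex from vanishing after stimulation, and resting samples cannot reveal that. But they are asking only about unstimulated cells, so the pair is sufficient.

I still need 1 mM calcium throughout lysis and washing to preserve binding, plus an IgG control. I will compare calmodulin per precipitated KSR1 across three independent repeats, expecting no change. I am keeping the plan at resting vehicle versus resting drug.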